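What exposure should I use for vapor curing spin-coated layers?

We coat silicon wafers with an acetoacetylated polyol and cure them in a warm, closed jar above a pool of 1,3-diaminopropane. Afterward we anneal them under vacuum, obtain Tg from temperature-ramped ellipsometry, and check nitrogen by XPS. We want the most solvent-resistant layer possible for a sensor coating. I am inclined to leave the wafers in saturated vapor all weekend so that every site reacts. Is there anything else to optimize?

Optimize the dose first. A pool of diamine is an enormous excess for such a small amount of polymer, so many molecules will bind by only one end. You might expect annealing to expel the surplus and join those ends to neighboring chains, as it does with longer diamines. This one can instead attack its own enamine and become an aminal ring that apparently stays through the anneal. Every site may react while many form no crosslink, so Tg should crest near stoichiometry and then sink. Do not count on thinness to rescue the layer.

1. Screen the crosslinker by adding three to its spacer length in atoms. Yours gives an easily closed ring of six. Treat other 1,3-diamines and 1,2-diamines cautiously as well.

2. Use a longer diamine if you can. Otherwise, meter yours into the coating solution at 1.0–1.2 amine groups per acetoacetate and explore up to 2.5 in small increments. If vapor is essential, vary the dose from very short exposures upward and look for a maximum. Include a long diamine series, which should plateau.

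3. Measure infrared spectra on a thicker companion layer before and after annealing. Ketoester bands at 1739 and 1714 cm⁻¹ should give way to enamine bands around 1649 and 1597 cm⁻¹. Recovery of 1739 at high dose, accompanied by absorption around 1238, hints at aminal. Leftover acetoacetate would retain its ketone band too.

4. Run the ellipsometer over a wide temperature range and report the breadth of the bend in thickness, since these transitions can be very spread out.

5. Rank the coatings by how little they swell in solvent vapor, which your ellipsometer can follow. A stoichiometric XPS nitrogen signal does not establish that chains are connected.

The aminal account comes from one polymer without direct crosslink measurements, so the ratios are approximate and your swelling data should decide.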